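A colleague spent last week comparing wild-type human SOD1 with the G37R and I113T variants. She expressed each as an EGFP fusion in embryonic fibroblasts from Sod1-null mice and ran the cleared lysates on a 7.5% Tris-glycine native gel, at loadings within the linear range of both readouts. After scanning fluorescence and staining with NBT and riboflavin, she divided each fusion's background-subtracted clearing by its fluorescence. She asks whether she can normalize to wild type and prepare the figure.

Yes, her analysis can go ahead. EGFP fusions cause trouble on these gels when the lysate also contains endogenous mouse SOD1, which runs close enough to add clearing to the fusion's band. That is when a tdTomato fusion is needed. Her fibroblasts come from Sod1-null mice, so there is no host SOD1 to overlap and no reason to reclone. She should divide each variant's ratio by the wild-type ratio from the same gel and plot the values as relative activity per soluble fusion protein.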